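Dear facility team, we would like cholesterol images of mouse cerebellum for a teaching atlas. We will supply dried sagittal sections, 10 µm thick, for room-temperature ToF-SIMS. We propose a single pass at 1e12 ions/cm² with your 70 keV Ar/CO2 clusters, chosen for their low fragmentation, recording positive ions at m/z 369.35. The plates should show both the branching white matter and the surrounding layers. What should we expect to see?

Dear colleagues, your method has been picked for how little it breaks, whereas your pictures depend on how much reaches the detector. These can diverge whenever exposure is limited. A process may preserve nearly everything it releases, yet release or ionise too little to be useful, and the faintest regions then vanish first.

Here the faint regions are the grey layers. Expect visible white matter with very little around it, which would wrongly teach your readers that cerebellar grey matter has almost no cholesterol. Under these conditions, 40 keV C60 gives more m/z 369 and a sharper image, although it breaks more molecules. It probably ejects more per impact, but that explanation is unproven.

C60 is no guarantee for your layers, however, since it gives strong tissue signals in some labs and nearly misses grey matter in others. We suggest starting with water clusters, which show cholesterol clearly in both compartments. At 70 keV we would use about 20,000 molecules per cluster, or 0.20 eV/u. That setting comes from pure films, and beam rankings shift with sample and polarity, so please include spare sections. We will run the beams at equal dose, average about five areas each in grey and white matter, and compare yields before making the plates.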